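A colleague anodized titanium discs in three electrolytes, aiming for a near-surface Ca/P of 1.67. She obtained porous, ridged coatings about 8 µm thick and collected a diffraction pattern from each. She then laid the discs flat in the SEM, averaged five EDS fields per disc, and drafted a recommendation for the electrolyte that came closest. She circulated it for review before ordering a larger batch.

The order should wait. Face-on Ca/P from such rough surfaces can sit as much as about 0.5 above cross-section values, by different amounts for different recipes, so another electrolyte may be better. She should polish perpendicular sections and run at least three line scans per recipe at 12 kV. Within the outermost 2 µm, excluding pores, resin and inner oxide, she should divide average calcium atomic percent by average phosphorus atomic percent, then rank again. Sections appear more consistent with diffraction, although evidence is sparse, so her own patterns should serve as the check.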